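Enriching a protein ought to boost all its parts, or so a mass spectrometrist would think. But charge-based enrichment of versican from diseased aorta selects for attached sugar chains, so cleaved pieces lacking them are depleted. I take from this that a selective step reshapes the population it is supposed to describe.

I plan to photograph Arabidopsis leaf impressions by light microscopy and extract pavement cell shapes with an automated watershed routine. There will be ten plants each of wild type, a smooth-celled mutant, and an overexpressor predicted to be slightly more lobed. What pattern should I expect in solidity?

My routine is the column, and being easy to outline is the sugar chain that gets a cell retained. With membrane-stained images, PaCeQuant can mask increased lobing, probably by losing big, intricate cells. For impressions and different software, that is only a suspicion. If it holds, the smooth mutant will show clearly higher solidity while the overexpressor looks misleadingly normal.

I won't accept that null until I've measured cells the routine didn't choose. I'll inspect overlays for missed and split cells, then blindly trace all complete, in-focus cells along each image's diagonal, at least 60 per genotype in each of two replicates. I'll estimate the difference from wild type both ways, by plant, and use the traced solidity if they disagree.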